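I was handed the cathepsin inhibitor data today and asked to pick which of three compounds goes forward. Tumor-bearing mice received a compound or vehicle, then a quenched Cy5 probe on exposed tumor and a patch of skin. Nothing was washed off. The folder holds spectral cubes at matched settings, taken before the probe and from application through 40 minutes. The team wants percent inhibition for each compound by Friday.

A quick total-Cy5 calculation could make a good inhibitor look mediocre, because even a fully blocked tumor remains covered in glowing intact probe. Uneven drainage could scramble my ranking, and subtracting frame one would leave that error.

I need to see whether intact probe has its own spectrum. I'll take it from the earliest dosed skin, and take activated probe from vehicle tumors at peak, removing matching autofluorescence from each. Pre-probe cubes give me each animal's tissue and stage spectra. Then I'll fit I = a·Activated + u·Intact + b·Tissue + s·Stage, with fixed references and nonnegative weights.

My readout R is summed a minus its pre-probe value, per area, and per volume if that differed. At a common time, inhibition is 100 × (1 − R_compound/R_vehicle).

I want peak-normalized probe spectra that differ beyond replicates, little activation on skin, and suppression by an established inhibitor. I don't know how much accuracy this buys, so I'll rank without Intact too. If separation fails or the weights are erratic, I'll use one dye spectrum, baseline subtraction and that inhibitor control.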